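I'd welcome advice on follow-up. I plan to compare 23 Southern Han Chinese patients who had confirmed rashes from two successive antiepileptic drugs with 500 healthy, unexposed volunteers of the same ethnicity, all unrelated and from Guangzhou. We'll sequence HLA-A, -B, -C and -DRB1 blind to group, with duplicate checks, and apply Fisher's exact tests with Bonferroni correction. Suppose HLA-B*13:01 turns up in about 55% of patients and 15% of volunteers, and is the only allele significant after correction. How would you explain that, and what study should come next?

My first thought is whether unexposed volunteers make fair controls, since some would react if treated. But rashes from two successive drugs are rare, so those few would barely dilute the contrast. Could the allele mark epilepsy itself, or hidden ancestry? Either would have to raise carriage almost fourfold, which is implausible for common epilepsies or within one ethnic group from one city.

I also wonder about linkage. B*13:01 travels with particular HLA-C and other MHC alleles, so a neighbour could be responsible. That limits causal claims without weakening it as a marker, and its being the only significant allele modestly favours it.

So I would read this as a real susceptibility association, with an odds ratio near 7 (roughly 3 to 16), probably somewhat inflated by discovery in a small sample. The likeliest explanation is that B*13:01 presents these drugs or their metabolites to T cells, particularly if they are related aromatic compounds. Next I would run an independent, multicentre study comparing patients who reacted to two drugs, patients who reacted to one but tolerated another, and tolerant patients, matched for drug and ancestry. That would test replication and separate cross-reactivity from single-drug risk, with HLA-restricted T-cell assays following to test mechanism.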